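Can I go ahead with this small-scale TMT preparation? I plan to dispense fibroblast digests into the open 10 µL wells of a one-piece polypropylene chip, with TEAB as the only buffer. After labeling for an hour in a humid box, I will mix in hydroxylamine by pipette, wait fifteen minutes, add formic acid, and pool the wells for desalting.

**Best answer:** People usually ask whether the buffer will steal the tag, but TEAB has no primary amine to do so.

A less familiar question is whether a tube recipe still suits its vessel when it moves to a chip. New wall materials can respond differently to old reagents. In chips made of the silicone PDMS, hydroxylamine followed by formic acid can darken channels and create bubbles that displace sample, probably with damage to the polymer.

For that concern to apply, the mixture has to meet PDMS, and yours never does. Polypropylene is what ordinary sample tubes are made of, and your open wells have no channels to block. They are effectively small tubes.

So yes, run it as written. Keep the hydroxylamine, mix it in, give it the usual fifteen minutes, and then acidify, pool and desalt.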